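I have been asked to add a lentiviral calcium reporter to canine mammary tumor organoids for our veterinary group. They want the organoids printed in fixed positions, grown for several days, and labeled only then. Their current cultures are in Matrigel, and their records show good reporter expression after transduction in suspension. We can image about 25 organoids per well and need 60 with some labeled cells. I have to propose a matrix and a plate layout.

I should print into a 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels, then deliver the vector through the medium. Their present matrix would yield almost no positives once set. My instinct is that a blend would fail too, since Matrigel occupies the gaps and ordinary alginate has small pores. But those properties do not predict this composite, which can allow labeling of close to nine in ten organoids.

I will mix at 4 °C, print at one shallow depth because deep organoids grow poorly, and set the gel at 37 °C for 5–10 minutes. I will not add extra alginate, since that changes the mechanics and can alter organoid shape.

The evidence comes from human breast cancer organoids and a single reporter, so I need a dose and exposure pilot with pure Matrigel, suspension-transduced and vector-free controls. After a few days, I will score positive organoids and labeled cells within each. If only suspension labeling works, I will check dose, depth and microgel preparation.

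Provisionally, 60/(25 × 0.8) gives three wells. My pilot fraction will replace 0.8 before we commit.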